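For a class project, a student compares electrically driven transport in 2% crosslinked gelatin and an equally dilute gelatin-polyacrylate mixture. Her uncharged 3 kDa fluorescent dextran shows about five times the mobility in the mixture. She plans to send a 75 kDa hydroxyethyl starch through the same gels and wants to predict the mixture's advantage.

Most people would first reuse the fivefold figure.

1. Why might that fail? Starch-sized tracers can lose about half their mobility in gelatin but gain about half in the mixture, roughly tripling the ratio.
2. What should she measure? She should track 3, 10 and 70 kDa dextrans in both gels, calculate (field-on speed − field-off speed)/field, and use the ratio nearest her starch's size.
3. Is the reversal guaranteed? No, the evidence is slim and conflicting. She should check each gel's large-to-small mobility ratio, keeping fivefold only if they agree within error.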